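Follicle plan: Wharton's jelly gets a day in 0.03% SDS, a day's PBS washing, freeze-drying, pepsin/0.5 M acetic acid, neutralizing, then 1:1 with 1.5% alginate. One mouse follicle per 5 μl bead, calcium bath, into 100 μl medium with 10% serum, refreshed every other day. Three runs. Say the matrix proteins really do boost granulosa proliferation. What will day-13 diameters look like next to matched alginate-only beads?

Let's follow what enters the bead along with the matrix, since anything toxic could hide a growth benefit. We start with only 0.03% SDS, wash for a day, and dilute what remains into medium whose serum albumin binds detergent. Some SDS will cling to the matrix, but free detergent is unlikely to reach damaging levels. Pepsin is inactivated by neutralization, so we can set that aside too.

The bigger leftover is acetate. Neutralizing 0.5 M acetic acid gives nearly 0.5 M sodium acetate, or about 0.25 M after mixing, which is clearly hypertonic. If follicles sat in that for hours, we'd have trouble. But our bead is only about a millimetre in radius, so salt diffuses out within minutes, starting in the calcium bath. Even if the bath removed none, 5 μl into 100 μl leaves about 12 mM, and each feed lowers it further. We're looking at brief shrinkage that follicles should recover from, so we just move them promptly from mixture to bath.

Could we simply be making a softer gel? Mixing takes the alginate to 0.75%, and softer alginate lets follicles expand more. That would matter against 1.5% controls, but matched beads at 0.75% remove the main difference. The matrix may still alter the mechanics a little, though we have no reason to expect that to cancel a real proliferative effect.

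So we should see larger day-13 diameters in the Wharton's jelly beads than in alginate alone. The gap will look smaller than the gain in cells because diameter follows the cube root of volume. As a rough illustration, 30–50% more cell volume gives 9–14% more diameter, or about 325–345 μm against a 300 μm control, with antrum formation adding scatter.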